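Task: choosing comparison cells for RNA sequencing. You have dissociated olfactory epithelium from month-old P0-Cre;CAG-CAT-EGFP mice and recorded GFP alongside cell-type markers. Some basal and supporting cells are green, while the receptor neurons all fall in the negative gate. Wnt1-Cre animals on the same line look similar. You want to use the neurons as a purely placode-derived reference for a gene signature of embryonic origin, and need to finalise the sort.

Validate the reference before sequencing, because it may contain lineage-positive cells. Both drivers can leave these neurons dark with CAG-CAT-EGFP, yet a subset labels with P0-Cre and ROSA26-lacZ. Reports conflict, so check by making that cross yourself. Sort negatives only with a reporter that passes two tests. It must recombine with a Cre acting at your driver's stage, and after germline recombination it must label nearly all OMP-positive cells at one month. Until then, record the neurons' origin as unresolved and build no signature on them.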